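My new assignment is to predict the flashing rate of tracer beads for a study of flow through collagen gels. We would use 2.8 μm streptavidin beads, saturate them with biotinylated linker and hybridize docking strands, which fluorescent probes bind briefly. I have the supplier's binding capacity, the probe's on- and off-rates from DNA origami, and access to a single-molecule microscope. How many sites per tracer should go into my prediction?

I'll count them first. Similarly prepared 1 μm Dynabeads MyOne Streptavidin C1 show about a thousandth of nominal capacity by transient-binding imaging (DNA-PAINT). That isn't established for our beads, but a similar gap would leave our tracers mostly dark.

I'll film whole beads, merge consecutive detections into events and subtract a noncomplementary control. Starting from N ≈ events/(on-rate × probe concentration × duration), I'll simulate binding until N reproduces each bead's events. If N approaches capacity, the supplier's figure stays. Otherwise, I'll predict with my count and the same on-rate.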